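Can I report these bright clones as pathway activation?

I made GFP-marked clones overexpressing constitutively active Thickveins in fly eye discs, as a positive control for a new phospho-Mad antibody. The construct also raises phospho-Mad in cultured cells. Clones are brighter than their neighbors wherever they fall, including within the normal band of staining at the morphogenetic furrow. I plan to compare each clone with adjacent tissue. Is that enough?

Yes. An overexpressed active receptor can lower a phospho-signal when it ties up a partner needed by a parallel pathway while producing little of that signal itself. Your receptor, however, is Thickveins, and Mad is its normal substrate. It drives the very pathway you are measuring, and your clones gain signal even where the baseline is high. Subtract background from unsaturated images, divide each clone's mean intensity by that of neighboring cells at the same distance from the furrow, and summarize by disc. Report the increase as activation.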